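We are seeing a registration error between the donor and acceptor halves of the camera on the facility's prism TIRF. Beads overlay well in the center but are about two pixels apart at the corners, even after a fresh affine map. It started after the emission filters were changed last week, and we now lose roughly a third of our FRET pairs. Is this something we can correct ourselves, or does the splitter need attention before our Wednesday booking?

You can very likely correct this yourselves. An affine map handles shift, rotation, scale and shear, so a good center with bad corners suggests nonlinear distortion that it cannot represent.

Image multicolor beads, such as 100 nm TetraSpecks, through the new filters with your usual sample geometry. Combine 10 to 20 sparse fields to get several hundred pairs, including plenty in the corners. Use the affine map for initial pairing with a generous radius of three to four pixels, reject ambiguous matches, and fit a third-order polynomial or local weighted mean transform. Test it on a field you left out, aiming for errors below about 0.3 pixels throughout. Check that the old routine wasn't discarding corner beads as outliers, since that alone can produce your symptom.

Look at the bead shapes too. If they are round and sharp in both channels, remapping should be enough. If they are elongated, or the channels focus at different heights, a filter may be tilted or overtightened, or the dichroic may have been stressed during the swap. Ask the facility to reseat those before Wednesday, because mapping cannot repair blur. If that fails, refitting the old filters will show whether the new ones are responsible. I would send the staff a bead image today and ask for half an hour on the instrument beforehand.

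If neither fix is ready, keep the booking, analyze the well-registered central region and collect more fields. Avoid simply widening the pairing radius for real data, as that admits false pairs and can bias FRET if the extraction apertures are off center.

Take bead images at the start and end of the session, and remeasure donor leakage and gamma, since both depend on the filters. Last week's missing pairs should be recoverable from the raw movies with the new map, provided nothing has moved since.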